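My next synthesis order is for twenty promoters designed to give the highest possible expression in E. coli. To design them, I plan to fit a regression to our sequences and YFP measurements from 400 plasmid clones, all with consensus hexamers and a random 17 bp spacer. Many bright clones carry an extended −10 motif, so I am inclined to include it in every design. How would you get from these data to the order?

Hold the order until you know what your training set represents. Cloning can eliminate most near-optimal promoters, and a regression then learns from whatever cells tolerated. Your motif could be common because it lowers output.

Start by counting it in the dim clones too, since a bright-versus-dim contrast hides enrichment shared by both. Chance frequency is 1/4^k for k specified bases at a fixed position.

The decisive step is to remake the library alongside a poorly spaced version and a promoterless version, with replicate assemblies and matched DNA and cells. Calculate its colony yield as a fraction of each control's, and read several dozen sequences from each. The promoterless set shows what the synthesis supplied. Low yield with excess motif points to selection, even if your ribosome binding site is weak.

Next, fix the motif in an otherwise random library and compare output and yield with the original. It helps poor promoters, but beside consensus boxes it may hinder polymerase escape, although that mechanism is uncertain.

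If selection appears, restrict the model's claims to recoverable promoters and do not add the motif merely because it is abundant. Stronger designs may prove unclonable in this vector.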